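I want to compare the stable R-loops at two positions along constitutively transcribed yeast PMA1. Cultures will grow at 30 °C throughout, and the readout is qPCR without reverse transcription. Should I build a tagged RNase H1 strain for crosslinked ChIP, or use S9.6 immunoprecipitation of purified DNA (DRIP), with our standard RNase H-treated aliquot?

People will warn that S9.6 also binds double-stranded RNA, but your qPCR won't amplify that.

More relevant is that purification precedes capture, and processing can remove whatever is poorly secured. Enzymatic harvesting of heart cell cultures, for instance, probably takes the dish's coating too, making productive tissue seem spent. Such a loss requires something vulnerable. At genes switched on within minutes, DRIP can miss hybrids, probably because they are too fleeting to survive extraction, and crosslinking tagged RNase H1 is then worthwhile.

Your targets are stable hybrids at a continuously active gene, which is the case DRIP handles well. Skip the strain construction, run DRIP as usual, and compare percent input at your two positions.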